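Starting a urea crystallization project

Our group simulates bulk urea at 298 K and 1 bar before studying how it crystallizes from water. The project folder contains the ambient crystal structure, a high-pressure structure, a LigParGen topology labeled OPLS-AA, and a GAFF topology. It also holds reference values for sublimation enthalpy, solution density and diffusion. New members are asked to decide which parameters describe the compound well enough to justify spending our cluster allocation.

A simulated solid can have a credible minimized cell and a credible cohesive energy even though it loses all crystalline order at room temperature. Expect this of LigParGen urea. Give steps 1 to 3 the most care.

1. **Add tabulated OPLS-AA as a control and compare charges.** LigParGen replaces atom-type charges with calculated ones, so the shared name covers two distinct models. Much greater charge contrast between hydrogen-bonding atoms is a warning, and is the suspected reason for urea's collapse.

2. **Give every candidate at least 10 ns at constant temperature and pressure.** Use a periodic supercell about five cells along each edge, and let the three lengths vary independently. Thermal motion permits rearrangements that minimization never reaches.

3. **Identify the resulting phase.** Accept the experimental packing with equivalent axes sharing a mean. Record ordered packing with persistently split axes as distorted, mobile disorder as molten, and disorder without rotation or translation as amorphous. Density cannot decide this, since even useful urea models overpack by around a tenth.

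4. **Evaluate cohesion only for surviving crystals.** Divide the mean crystal potential energy by the number of molecules and subtract the mean for an isolated molecule. Compare the magnitude with the sublimation enthalpy, roughly 90 to 100 kJ/mol. Amorphous urea can land there too, which is why step 3 comes first.

5. **Repeat from the high-pressure form and with extra heating.** A single run may be stuck above a lower-energy state. These runs give no melting point, because periodic crystals superheat.

6. **Test solutions from dilute to supersaturated.** Hold the water model constant so that differences reflect urea. Check radial distribution functions, density and diffusion (mean-square displacement slope divided by six). High density combined with slow diffusion points to excessive attraction.

7. **Adopt a model that succeeds in both crystal and solution.** Crystallization involves both. Retest for any new compound, because the evidence is limited to short, fixed-angle urea runs, and LigParGen works for other molecules.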